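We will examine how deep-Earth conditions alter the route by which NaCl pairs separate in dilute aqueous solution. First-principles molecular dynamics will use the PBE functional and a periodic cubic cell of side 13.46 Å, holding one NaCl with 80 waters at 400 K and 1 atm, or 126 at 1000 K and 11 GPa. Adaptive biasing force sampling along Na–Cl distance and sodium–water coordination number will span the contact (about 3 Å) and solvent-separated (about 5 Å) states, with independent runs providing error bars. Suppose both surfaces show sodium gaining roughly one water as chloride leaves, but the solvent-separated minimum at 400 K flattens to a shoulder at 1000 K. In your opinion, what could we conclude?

One NaCl in this cell is about 0.7 M, so the pair's periodic images could distort a surface meant to represent dilute solution. To matter, they would have to erase the solvent-separated minimum under one condition while sparing it under the other. That state, at 5 Å, lies inside the 6.7 Å half-cell, with the nearest counterion image at least 8.4 Å away. Taking dielectric constants of a few tens, I estimate that images tilt the surface by roughly 0.1 kT between 3 and 5 Å. The tilt is smooth and runs in the same direction in both cells, so it would not explain the loss of a clearly resolved well.

Provided the difference exceeds the error bars, you could conclude that, at the PBE level, water replaces chloride around sodium under both conditions, but the route changes. At 400 K, separation is stepwise, through a metastable solvent-separated pair. At 1000 K and 11 GPa, that arrangement ceases to be a distinct intermediate, and the contact pair separates in essentially one step.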